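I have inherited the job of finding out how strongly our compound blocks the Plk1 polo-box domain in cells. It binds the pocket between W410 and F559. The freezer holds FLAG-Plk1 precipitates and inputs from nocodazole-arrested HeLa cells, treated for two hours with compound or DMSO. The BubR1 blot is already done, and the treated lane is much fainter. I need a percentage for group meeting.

A quick BubR1 ratio would flatter the compound. Cdk1-primed partners can lose a third to over half of their recovery without competition, even with nocodazole and okadaic acid, probably because inhibiting Plk1 lowers Cdk1 activity. A true 50% block could look like 75%.

I will blot for PBIP1/CENP-U, which Plk1 primes itself, on a gel that resolves its slow, phosphorylated form. I will subtract background from that band, divide by precipitated FLAG, and take F as the compound ratio over the DMSO ratio. Apparent inhibition is 1 − F.

I also need cells expressing F559D bait, once I have confirmed in vitro that it binds phosphopeptide and resists our compound. Its F should stay near 1. Anything it loses is indirect or off-target.

That mutant can keep priming PBIP1, so I must still inspect the wild-type inputs. If shifted PBIP1 fades there, I will cut the time or dose.

The evidence is narrow and labs disagree, so I will probe BubR1 on both baits to see whether our cells behave this way.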